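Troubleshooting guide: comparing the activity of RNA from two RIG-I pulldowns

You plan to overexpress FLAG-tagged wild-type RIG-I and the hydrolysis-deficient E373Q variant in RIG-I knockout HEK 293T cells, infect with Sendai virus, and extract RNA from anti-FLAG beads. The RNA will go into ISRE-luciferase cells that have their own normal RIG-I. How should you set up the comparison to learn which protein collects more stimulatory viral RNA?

A pulldown's yield counts every RNA on the protein, host or viral, while the reporter responds only to the stimulatory part. E373Q brings down about three times as much RNA as wild type, but dividing the expected signal by three will mislead you. At 250 ng per well, its RNA reads near background while wild-type RNA clearly stimulates. Host RNA probably takes the place of viral RNA on the mutant, although suppressed infection or dilution could also be responsible.

Transfect 250 ng into 2.5×10^5 reporter cells per well of a 24-well plate, and read at 24 hours against a GFP pulldown. Include wild-type RNA serially diluted in uninfected-cell RNA at the same total. If it remains active when diluted by the yield difference and the mutant RNA is inactive, dilution alone is insufficient. Mix both pulldowns to test for reporter inhibition.

Then measure Sendai RNA by RT-qPCR in inputs and pulldowns, normalizing pulldowns to recovered protein. A lower mutant input points to suppressed infection, while equal inputs with a lower pulldown show reduced capture. Base your conclusion about capture on these measurements.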